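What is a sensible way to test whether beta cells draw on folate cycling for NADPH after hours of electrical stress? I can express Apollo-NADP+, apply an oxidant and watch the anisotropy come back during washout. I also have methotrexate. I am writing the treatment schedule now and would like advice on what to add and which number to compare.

These traces track free NADP+, so they reflect how much is made as well as how much is reduced. Stress seems to increase both. Methotrexate given briefly blocks folate cycling, but given throughout it may also suppress synthesis by NAD kinase, erasing the effect. Therefore, run the entire stress, eight hours for glibenclamide, with methotrexate present for just the closing hour. Subtract baseline from the freely fitted recovery plateau and compare with vehicle. Look for incomplete recovery, because half-time alone can miss it. The kinase explanation remains unproven without NADP pool measurements.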